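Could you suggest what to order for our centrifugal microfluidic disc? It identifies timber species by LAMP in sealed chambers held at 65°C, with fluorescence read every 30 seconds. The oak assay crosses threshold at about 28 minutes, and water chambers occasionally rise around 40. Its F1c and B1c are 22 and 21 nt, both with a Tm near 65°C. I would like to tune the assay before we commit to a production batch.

Order four inner primer pairs with progressively shorter stems. Small adjustments around Tm 65°C can miss faster or cleaner designs well below it. In a disc, as in a tube, the stems close within one strand, which probably makes them more stable than a two-strand calculation predicts. Shorter primers may also interact less.

1. Keep F2, B2, the outer primers and the loop primers as they are.

2. Remove bases from the 5′ ends of both F1c and B1c. Limited evidence suggests that shortening just one leaves more background.

3. Calculate nearest-neighbor Tm for each stem alone. Aim the pairs at about 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C. Allow extra bases where the sequence is AT-rich, and expect calculators to disagree by several degrees. Most of the effort belongs above 45°C, but keep the shortest pair because some sets only become clean around there. Going down to 10 nt tends to slow the reaction.

4. Check the full FIP and BIP strictly for dimers, as they are your longest, most concentrated oligos.

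5. Load replicate positive and water chambers for every pair and record for 90 minutes. Performance changes irregularly with length, so skip none. Include the current pair if chambers are spare.

6. Classify each pair by its worst water chamber. From best to worst, the classes are minimal signal, weak endpoint signal, amplification after 45 minutes and amplification before 45 minutes.

7. Take the fastest pair in the best class. If none is clean, change target site.

Before production, run about 20 negatives and a dilution series in wood extract. If you can recover product, look for a ladder on a gel, since false products tend to smear. These ranges rest on narrow evidence, your enzyme may shift them, and the effect on detection limit is unsettled, so validate on the disc itself.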